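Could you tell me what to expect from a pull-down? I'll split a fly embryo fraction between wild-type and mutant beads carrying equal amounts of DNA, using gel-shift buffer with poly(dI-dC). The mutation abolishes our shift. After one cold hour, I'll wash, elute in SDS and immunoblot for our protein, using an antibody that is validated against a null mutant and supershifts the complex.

Uneven bead loading would be many people's first thought, but you have matched the DNA.

You are also putting a complex mixture onto an extensive surface, which will retain assorted proteins by low-affinity binding. When the factor is unknown, that can defeat a single parallel pull-down: mass spectrometry reports a throng of candidates, and the real one may be thrown out for appearing in the control. Crossing the supernatants onto fresh beads is meant for that search.

You already know your protein and have a specific antibody, which is the standard setting for a side-by-side pull-down. The other retained proteins won't register, and you will be comparing amounts of one band. Expect it to be stronger from wild-type beads, and weaker or absent from mutant beads. Go ahead with one incubation, load equal shares of the eluates, and read the difference as preference for the intact site.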